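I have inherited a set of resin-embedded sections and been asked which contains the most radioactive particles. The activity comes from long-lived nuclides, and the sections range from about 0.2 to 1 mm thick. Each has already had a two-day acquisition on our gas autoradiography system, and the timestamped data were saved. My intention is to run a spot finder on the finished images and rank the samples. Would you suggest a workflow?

Treat the spot finder's output as a list of candidates, or you may partly be ranking bubbles. All your sections exceed roughly 100 µm, where surface air pockets can begin to mimic weak sources. Moving the samples or inspecting spectra will not reliably expose them, but their histories can.

For each candidate, however bright, cut the whole acquisition into 25 equal periods and plot the proportion of counts in each. Real particles stay constant. Pockets usually gain strength over 4–10 hours and then settle, while dust and electrical artifacts tail off.

Judge departures from constancy using χ² = Σ(n − m)²/m, where n is each period's raw count and m is their average. Pool periods until m exceeds five, and take periods minus one as the degrees of freedom. Too few counts make even a flat history inconclusive.

Then look for voids by electron microscopy and check steady spots by elemental mapping. Thin and rerun doubtful sections, expecting some grain loss. Rank on steady sources per unit area, listing probable artifacts, unresolved spots, and thickness alongside.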